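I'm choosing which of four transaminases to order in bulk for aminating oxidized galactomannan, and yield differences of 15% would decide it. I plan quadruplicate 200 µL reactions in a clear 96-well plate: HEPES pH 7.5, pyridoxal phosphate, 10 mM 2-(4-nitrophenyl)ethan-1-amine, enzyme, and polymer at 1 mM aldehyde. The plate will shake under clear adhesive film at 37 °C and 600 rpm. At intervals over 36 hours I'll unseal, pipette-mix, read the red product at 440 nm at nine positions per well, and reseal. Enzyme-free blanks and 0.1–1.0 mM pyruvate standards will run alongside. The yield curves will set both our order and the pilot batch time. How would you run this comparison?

The comparison depends on a given absorbance meaning the same yield in every well. Pyridoxal phosphate absorbs near 440 nm, and the donor can form imines with polymer aldehydes, but matched blanks and initial readings should cover most of that background. A tenfold donor excess is adequate, even though color formation consumes additional amine.

The larger difficulty is that the red product precipitates. Its apparent absorbance depends on particle size and location as well as amount. Pipette mixing and nine read positions average out patchiness, but cannot recover solid left on tips, walls or film, or make clumps absorb like fine particles. Repeated opening compounds those losses and could create a plateau while amination continues.

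The pyruvate standards are unlikely to correct this. Their pigment forms in plain buffer, whereas sample pigment forms among viscous polymer chains that may disperse or trap it. Nor is the ranking safe, since enzymes that produce pigment at different rates, with different protein loads, may produce different particles. The resulting bias could plausibly reach 15% while quadruplicates agree closely.

Dissolving the pigment would remove most of this optical bias. However, color still reports donor conversion through a subsequent condensation, so it may differ from polymer amination in both amount and timing.

The risk of a misleading order or batch time is high enough to justify two changes. First, use separate sealed reactions for each time point, and dissolve all the pigment in its original vessel before clarifying and reading. DMSO is a reasonable solvent to try, with identically treated standards showing whether recovery is complete and linear in the presence of unoxidized galactomannan. Second, before ordering, measure primary amines on polymer freed of donor and enzyme for the leading two candidates, at the apparent plateau and one later time, and let those values settle both decisions.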